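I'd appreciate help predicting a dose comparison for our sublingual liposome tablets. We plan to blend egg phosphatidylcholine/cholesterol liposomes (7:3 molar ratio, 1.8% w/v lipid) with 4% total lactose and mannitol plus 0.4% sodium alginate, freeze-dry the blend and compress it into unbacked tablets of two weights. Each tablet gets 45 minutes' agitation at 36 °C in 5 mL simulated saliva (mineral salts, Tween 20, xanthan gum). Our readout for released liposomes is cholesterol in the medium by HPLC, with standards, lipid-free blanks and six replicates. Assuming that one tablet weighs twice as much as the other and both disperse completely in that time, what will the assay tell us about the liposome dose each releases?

Both tablets come from one blend, so their cholesterol content scales with weight, and complete dispersion puts all of it into the same 5 mL. Cholesterol would also be counted if processing had reduced the liposomes to debris, but that is unlikely here. Lactose helps protect membranes during drying, and phosphatidylcholine with 30 mol% cholesterol closes into vesicles again on wetting. Some fusion may change their size without changing the amount of lipid delivered, and both tablets undergo the same processing. Provided you sample the dispersion uniformly, the heavier tablet should give about twice the cholesterol concentration, meaning twice the released liposome dose, expressed as lipid.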